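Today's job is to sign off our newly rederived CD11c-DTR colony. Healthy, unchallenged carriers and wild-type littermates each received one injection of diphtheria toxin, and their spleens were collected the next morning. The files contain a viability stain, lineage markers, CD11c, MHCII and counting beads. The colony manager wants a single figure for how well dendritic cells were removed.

Will the total DC gate be enough? It can mislead when CD11c-directed dosing continues for days in inflamed lung, where CD64+ inflammatory DCs build up and conceal conventional DC loss. These mice were unchallenged and sampled a day after one dose, so there is no ongoing inflammation to supply that offset. I will gate live, lineage-negative MHCII+CD11c-high cells as usual, convert to cells per spleen and report 1 − (mean carrier count / mean wild-type count). If the total has barely moved, I will check the genotypes and injections.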